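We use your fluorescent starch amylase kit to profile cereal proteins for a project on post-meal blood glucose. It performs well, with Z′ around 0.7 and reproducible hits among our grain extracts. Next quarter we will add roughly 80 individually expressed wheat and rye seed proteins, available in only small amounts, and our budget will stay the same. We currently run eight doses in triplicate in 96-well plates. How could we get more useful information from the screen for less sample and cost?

I would move to 384-well plates and screen in two stages, saving full curves for the hits. Test every protein at two concentrations, say 100 nM and 1 µM, in duplicate 20 µL reactions. Then run eight threefold dilutions in duplicate on the best 15 or so. That takes 560 wells instead of 1,920 before controls, and about 6% of the reagent if you now use 100 µL. The first stage needs under 1 µg of a 15 kDa protein, plus pipetting losses.

First, check that Z′ stays above 0.5 in black, low-volume, nonbinding plates and that your known extracts rank as before. Include 0.01% Tween 20 to limit adsorption, keep calcium and chloride in the buffer, and spin the plates. If your reader or pipettes cannot manage this, half-area 96-well plates at 40 to 50 µL still give much of the saving.

Preincubate protein and enzyme for 20 to 30 minutes, because cereal inhibitors can bind slowly, then read kinetically. Initial slopes remove constant background fluorescence at no extra cost. Put acarbose, a known inhibitor such as native wheat 0.19, and enzyme-free and uninhibited controls on every plate. Include a mock purification from your expression host too. I would avoid pooling, since related seed proteins may give too many positive pools to save anything.

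Spend the savings on relevance to blood glucose. Add α-glucosidase, which releases the glucose, to the first stage for all 80. Recombinant wheat amylase/trypsin inhibitors can lack amylase inhibition, and CM3 made in human cells may inhibit α-glucosidase instead, though whether others do is uncertain. Yeast enzyme with p-nitrophenyl-α-D-glucopyranoside, read at 405 nm in clear plates, is cheap. Keep Tris, imidazole and glycerol out, as they interfere, and confirm hits on mammalian intestinal enzyme.

Test amylase hits against both human salivary and pancreatic amylase, as porcine or microbial enzymes can rank inhibitors differently. Retest the best after cooking temperatures and simulated gastric and intestinal digestion, then confirm the survivors on cooked starch with a reducing sugar assay. A moderate inhibitor that survives may matter more than a potent one that pepsin destroys.

Keep a small aliquot of everything, and run unexpected negatives on reducing and nonreducing gels. Many of these proteins depend on correct disulfides, and some need partner subunits, so try likely partners together before calling them inactive.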